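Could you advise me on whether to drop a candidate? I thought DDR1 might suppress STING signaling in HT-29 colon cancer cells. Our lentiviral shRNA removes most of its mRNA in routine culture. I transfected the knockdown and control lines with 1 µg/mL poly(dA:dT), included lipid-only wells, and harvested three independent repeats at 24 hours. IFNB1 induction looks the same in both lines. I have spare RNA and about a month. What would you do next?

Keep the candidate until you know how much DDR1 was present at harvest. DNA stimulation can partly or wholly reverse shRNA depletion within 24 hours, erasing the contrast you meant to test. Support for this is sparse and comes from mRNA alone, but your spare RNA makes it cheap to check.

1. Start by assaying DDR1 beside IFNB1 and a stable reference in both lines, with lipid alone and with DNA. The stimulated knockdown samples matter most, because DDR1 could rise there while staying constant in controls.

2. Calculate ΔCq as gene Cq minus reference Cq. The share of DDR1 remaining is R = 2^−(ΔCq_knockdown − ΔCq_control). Get one value for lipid and another for DNA, always using the control with matching treatment. A two-cycle gap means a quarter remains, and no gap means no knockdown.

3. For each gene, fit ΔCq against shRNA, stimulus and their interaction, with repeat as a block. The interaction tests whether the gap changes on stimulation. Graph all four groups relative to lipid-only controls to see which line is responsible.

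4. If R approaches 1 with DNA, your negative result settles nothing. Sample mRNA and protein at several doses and earlier times, seeking sustained depletion with detectable, submaximal IFNB1. If protein is low throughout, look instead to a saturated response, a bypass route, a redundant regulator or a true negative.

5. If DDR1 does return, spend your month on an acute inhibitor or a knockout, which both work independently of RNA interference. Add DDR1 overexpression, which should lower IFNB1 induction if your idea is right.

6. Stimulate with cGAMP or remove STING before naming that pathway, since poly(dA:dT) can also engage RIG-I.

Avoid describing any rebound as interferon feedback without further tests. Transfection itself or impaired silencing could produce it too.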